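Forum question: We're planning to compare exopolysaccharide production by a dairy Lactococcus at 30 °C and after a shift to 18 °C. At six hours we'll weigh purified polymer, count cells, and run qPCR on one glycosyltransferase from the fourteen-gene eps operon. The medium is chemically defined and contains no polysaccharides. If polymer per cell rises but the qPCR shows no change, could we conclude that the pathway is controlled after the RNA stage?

Best answer: The usual objection is polymer carried over from the medium, but yours has none to contribute. The weaker link is the jump from "nothing changed where we looked" to "nothing changed anywhere". A quiet part can belong to a busy system. Within an operon, some transcripts can hold steady while others rise or fall. Secondary promoters, incomplete read-through and differing RNA lifetimes are candidate explanations, none established.

Your glycosyltransferase could be the quiet part, while RNA for another transferase or the export machinery increases. You would then go hunting for enzyme-level control, having overlooked a change in the transcripts. Support for this comes from sparse cyanobacterial evidence, so treat it as an open possibility in Lactococcus.

Your null would be evidence about one gene at six hours, however firmly it is linked to its neighbours. Name that gene in the report and say that the others may differ. Before going further, assay the remaining thirteen from the same cDNA, then follow all fourteen at several times after cooling, with matched warm controls and polymer per cell. Include early samples, since product can lag behind RNA. Rule out a transcript response only when every gene's interval excludes a change large enough to matter.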